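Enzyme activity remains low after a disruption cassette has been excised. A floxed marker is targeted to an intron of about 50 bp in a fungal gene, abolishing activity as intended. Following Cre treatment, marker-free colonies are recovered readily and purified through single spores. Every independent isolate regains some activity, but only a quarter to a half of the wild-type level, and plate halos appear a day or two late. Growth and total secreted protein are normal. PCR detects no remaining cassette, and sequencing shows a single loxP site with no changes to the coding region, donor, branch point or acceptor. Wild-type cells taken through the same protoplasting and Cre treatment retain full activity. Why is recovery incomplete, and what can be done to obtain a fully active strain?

The leftover loxP site is most likely impairing splicing. It adds 34 bp, plus any linker, to an intron of only about 50 bp, and its inverted repeats can form a hairpin. Short fungal introns can be sensitive to both spacing and structure even when the splice signals are intact, on either side of the branch point. Only part of the RNA then yields enzyme. The same defect in every isolate, with a normal Cre-treated control, points to the scar.

To check, run RT-PCR from the flanking exons on DNase-treated RNA, alongside wild type and no-RT controls. Intron retention gives an extra product about 85 bp larger, plus any linker. Sequence any additional bands to catch cryptic splicing. Also measure correctly spliced message by junction qPCR, because faulty transcripts may be degraded and look deceptively scarce. If splicing is clean and the message is still low, compare pre-mRNA levels, as the scar could have disrupted an intronic regulatory element, though that is less likely.

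Either way, the best fix is to restore the native intron. Transform with a wild-type fragment carrying about 1 kb of homology on each side, using Cas9 directed at a scar junction and a transient selectable plasmid. Without Cas9, use two-step replacement with a counterselectable marker such as pyrG. Starting from the inactive, cassette-bearing strain makes halo screening easier, provided you target the cassette instead. Purify two or three independent isolates, sequence the locus and compare activity with wild type.

For future reversible disruptions, flank a counterselectable marker with direct repeats of a few hundred bases of native sequence, so that looping out restores the gene exactly. If you need Cre, insert the cassette about 7 bp upstream of the start codon, deleting nothing, with minimal linker and loxP oriented to add no ATG. The cassette switches the gene off by separating it from its promoter, while the scar alone can be nearly harmless. This may not hold for every gene or fungus, so test a loxP-only version first. A longer intron, well away from the splice signals, is a fallback. Switching to lox66 and lox71 or to FRT still leaves a similar scar. If you just need an active strain soon, complement with one wild-type copy at a neutral locus.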